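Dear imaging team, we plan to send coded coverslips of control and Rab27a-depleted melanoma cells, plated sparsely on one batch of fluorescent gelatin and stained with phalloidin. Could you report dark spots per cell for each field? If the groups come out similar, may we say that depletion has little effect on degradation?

Dear colleague, biased counting is the customary objection, but your coding handles that. Our hesitation is that the score lumps together events that may respond differently, so steady ones would mute those that change. In reaction-time experiments, averaging a whole block probably understates the disruption caused by a new sequence, because later, adapted responses are included.

Plentiful spots beneath your cells could similarly mask a loss of distant ones, and you would wrongly dismiss Rab27a.

Distant degradation probably reflects protease exported on vesicles, and can be much the more responsive measure. We suggest sorting spots with a filled actin mask, then reporting underlying spots per degrading cell and outside spots per cell-free area. Please match density and incubation time. Also book overnight tracking on that same gelatin, since slower cells could leave fewer spots behind without secreting any less.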